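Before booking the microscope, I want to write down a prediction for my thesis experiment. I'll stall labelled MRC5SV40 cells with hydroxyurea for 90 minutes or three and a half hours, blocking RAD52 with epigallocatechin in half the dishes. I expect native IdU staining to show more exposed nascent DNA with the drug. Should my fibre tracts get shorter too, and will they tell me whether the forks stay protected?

My prediction is that staining will rise while ordinary tracts show no significant shortening. That won't entitle me to write "protected". In these cells, an S1 nuclease protocol gives shorter tracts with the inhibitor than without, and blocking MRE11 with mirin reverses both the shortening and the extra staining.

How could a degraded tract keep its length? Probably one nascent strand of a reversed fork survives MRE11 and carries the label until S1 removes it, though S1 might instead cut parental DNA at widened gaps, and my readouts won't distinguish those structures.

What I most need is three parallel preparations of both drug-treated and control cells. Direct spreads give the usual answer. S1 digests test for single-stranded DNA. Buffer-only mocks tell me whether permeabilising, warming in acid, scraping and pelleting account for any difference.

Both my harvests fall inside four hours, ahead of double-strand break accumulation. After labelling and stalling, I'll spread the direct set immediately and follow the full recipe for the rest.

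First I'll permeabilise for 5–10 minutes using 10 mM MOPS pH 7, 100 mM NaCl, 300 mM sucrose, 3 mM MgCl₂ and 0.5% Triton X-100. I'll rinse with PBS, followed by S1 buffer made from 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol at pH 4.6. Digests get 20 U/mL S1 for 30 minutes at 37°C, and mocks get the same incubation without enzyme. After rinsing in S1 buffer and then 0.1% BSA in PBS, I'll scrape, pellet and spread.

If the drug shortens tracts only in the digests, my direct spreads are missing single-stranded DNA. If shortening appears in mocks but not direct spreads, I'll look to handling.

I also need dishes with 50 µM mirin. It shortens conventional tracts in these inhibited fibroblasts, so I'll read rescue from the S1 slides. I'm booking enough microscope time for all three sets.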